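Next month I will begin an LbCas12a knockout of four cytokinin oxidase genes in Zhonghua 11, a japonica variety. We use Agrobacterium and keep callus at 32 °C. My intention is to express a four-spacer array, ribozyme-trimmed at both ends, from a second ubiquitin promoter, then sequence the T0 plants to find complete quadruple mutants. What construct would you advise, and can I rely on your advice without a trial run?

Put hammerhead and HDV ribozymes around each of the four crRNAs, and keep your second promoter. You can rely on that as a starting design: under your conditions it gives nearly complete biallelic editing, while arrays trimmed only at their ends can edit poorly.

You can't assume it will beat the array with your spacers, because the ranking rests on one guide set and labs' results disagree. Transform both alongside each other with matching spacers, sequence 30–60 independent lines each, and compare quadruple-biallelic fractions. Change designs for a clear improvement, and otherwise keep the array.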